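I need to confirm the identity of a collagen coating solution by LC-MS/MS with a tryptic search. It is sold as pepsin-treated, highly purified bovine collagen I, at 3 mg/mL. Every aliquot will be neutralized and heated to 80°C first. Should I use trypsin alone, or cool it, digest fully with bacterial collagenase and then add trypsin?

The helix's resistance to trypsin would ordinarily be the worry, but your heating unfolds it.

It is fair to question whether a destructive step really abolishes a signal, since fly brain lactate sensors still reveal relative differences after brief fixation. For that to happen, though, some readable part must withstand the treatment. In whole digests of retinal vessel membranes, collagen IV remains a leading hit after collagenase, probably because its globular NC1 domains do so.

Your material has no such part. Collagen I sheds its globular propeptides during maturation, and pepsin trims the short nonhelical ends. What remains is essentially all collagenase substrate, and your search would miss the fragments. Use trypsin alone, overnight at 37°C, and search as usual, allowing for hydroxyproline.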